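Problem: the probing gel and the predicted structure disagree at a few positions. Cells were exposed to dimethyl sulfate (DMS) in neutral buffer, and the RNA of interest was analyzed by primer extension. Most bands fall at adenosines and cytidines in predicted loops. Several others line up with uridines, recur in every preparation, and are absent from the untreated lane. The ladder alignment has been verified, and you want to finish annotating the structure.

Possible cause: those residues may be pseudouridines. A ladder cannot distinguish them from U, yet they seem more susceptible to DMS. Deleting the bands loses that clue, and redrawing the fold around them overstates what they show. Support for this explanation is thin and reports differ, so verify it on your RNA.

Remedy: leave the bands in the profile, marked separately, and map pseudouridines with the carbodiimide CMCT. React about 30 micrograms of total RNA that never saw DMS with 0.17 M CMCT in denaturing urea-bicine-EDTA near pH 9 for 10 minutes at 37 °C. After precipitation, strip the ordinary G and U adducts in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4, for four hours at 37 °C. Repeat the extension beside a sample lacking CMCT.

Interpretation: a stop with both reagents suggests exposed pseudouridine, while CMCT alone suggests a shielded one. DMS alone may mean ordinary U in an unusual environment. If G and U stops appear throughout the CMCT lane, suspect incomplete stripping and repeat the assay.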